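Mice carrying human antibody receptors are used to find out whether human antibodies protect against tuberculosis. Two weeks after infection, however, they can have fewer lung bacteria than ordinary mice without any treatment. The reason is unknown, and the low starting point may leave little room to see protection.

More generally, an animal engineered for one purpose may already differ on the very measure that a treatment is supposed to change. Its baseline can't be borrowed from another strain. Users of our fly facility should bring this to requests like the following.

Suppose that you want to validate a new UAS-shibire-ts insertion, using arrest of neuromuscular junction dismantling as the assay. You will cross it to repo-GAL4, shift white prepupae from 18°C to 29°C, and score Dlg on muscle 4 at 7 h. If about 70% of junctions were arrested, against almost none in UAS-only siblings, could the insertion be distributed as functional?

The driver flies correspond to the engineered mice, and shibire to the antibody. The siblings are like ordinary mice, which tell you nothing about the engineered animal left untreated. If the driver already shifts the readout towards arrest, a dead insertion could pass your test and be sent to other laboratories.

Under these conditions repo-GAL4 can do just that, arresting 50–70% of junctions with no shibire present, while UAS-only controls appear almost normal. This too is unexplained, and it could account for your whole result. The mice catch up later, but we can't promise that a later dissection would help in flies.

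Order three crosses together: driver × insertion, driver × background, and insertion × background. Accept the insertion only if arrest clearly exceeds the higher control, allowing for junctions that share an animal. If the driver baseline is high, validate with another, such as Collagen-GAL4, again including its driver-only cross.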